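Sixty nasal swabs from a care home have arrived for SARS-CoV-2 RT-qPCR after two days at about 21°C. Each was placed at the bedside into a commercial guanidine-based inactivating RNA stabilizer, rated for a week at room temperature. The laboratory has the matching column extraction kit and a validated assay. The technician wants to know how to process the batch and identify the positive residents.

Start from what the instrument sees. If a swab collects N copies and a fraction f survives transport, the template available is proportional to N × f. With perfect doubling, the resulting delay is ΔCq = −log2(f), so a tenfold loss costs about 3.3 cycles.

The fraction f can fall when nasal RNases remain active, as in plain water or Hanks-based medium. That is the reason for supplying tubes that already hold proteinase K in water: an enzyme added at the destination cannot change what survived the road.

These swabs, however, went immediately into a guanidine stabilizer, which denatures RNases. Two days at 21°C lies well within its rating. Therefore f should be close to one and the expected delay close to zero. The same liquid inactivates virus, so there is no reason to redesign the tubes around heating either.

The technician should follow the normal procedure. Purify with the matching columns, which remove the inhibitory guanidine, and run the assay with its usual positive, negative and internal controls. If those pass, call results at the established cutoffs, with no correction for transit.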